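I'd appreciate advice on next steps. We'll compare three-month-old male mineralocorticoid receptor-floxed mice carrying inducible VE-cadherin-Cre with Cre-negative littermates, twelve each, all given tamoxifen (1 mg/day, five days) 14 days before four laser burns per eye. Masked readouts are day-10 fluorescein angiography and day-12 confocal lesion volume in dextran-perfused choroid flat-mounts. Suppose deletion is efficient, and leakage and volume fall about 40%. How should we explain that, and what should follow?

My first thought is that the groups differ in Cre as well as in the receptor, and activated CreER can itself impair angiogenesis. That matters most when endothelium is dividing during induction. Here it is quiescent adult endothelium, and with tamoxifen and its metabolites having half-lives of roughly a day or less, little should remain at lasering, even allowing for slow release from oil. Lingering toxicity large enough to cut growth by 40% seems unlikely, and both groups share tamoxifen's other effects.

I also wonder about dextran, which shows only perfused vessels. Poorer filling could mimic smaller lesions, but it would need to hide about two fifths of the volume in one genotype alone. A matching fall in leakage in living animals argues against a terminal perfusion artefact. Deletion in myeloid cells is another possibility, but adult induction largely avoids the blood-lineage recombination of constitutive VE-cadherin-Cre.

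I would conclude that endothelial mineralocorticoid receptor promotes laser-induced choroidal neovascularization and the associated leakage, bearing in mind that deletion is body-wide. Next I would give a selective antagonist to both genotypes to see whether other cells' receptors add anything, then profile choroidal endothelium and macrophage recruitment around days 3 to 5. A tamoxifen-treated Cre-only group can accompany that work as confirmation.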